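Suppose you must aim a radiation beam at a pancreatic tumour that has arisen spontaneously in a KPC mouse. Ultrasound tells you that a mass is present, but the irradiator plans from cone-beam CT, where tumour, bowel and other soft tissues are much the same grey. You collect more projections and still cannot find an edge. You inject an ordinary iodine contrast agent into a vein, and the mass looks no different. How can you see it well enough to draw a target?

Use an agent that lingers, and give it a day. Inject Fenestra LC intravenously at the supplier's dose, then scan about 24 hours later, for example at 60 kV and 0.8 mA with 1440 projections.

You might dismiss this iodinated lipid because it is sold for liver imaging and these tumours are fibrotic and badly perfused. But poor early delivery does not prevent slow accumulation. Iohexol is gone within minutes, and at one hour even Fenestra LC shows chiefly vessels. By the following day, the tumour itself has become patchily bright, in places rivalling liver.

Take liver and spleen as your bright references and kidney as your dim one. Identify the uneven mass by its shape and position, and outline all of it, including the darker patches. A single dose can remain visible for at least six days, increasingly as a rim.

The evidence comes from a few animals of one model, with no known mechanism or Hounsfield cutoff. Check your first cases against ultrasound or dissection, and validate transplanted tumours separately.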